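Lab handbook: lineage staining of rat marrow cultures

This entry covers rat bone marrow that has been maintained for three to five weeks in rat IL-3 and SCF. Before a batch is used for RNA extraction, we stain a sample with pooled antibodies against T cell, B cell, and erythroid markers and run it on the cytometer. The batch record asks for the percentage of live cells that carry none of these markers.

1. Prepare a full-panel tube with lineage antibodies replaced by controls matched for isotype, fluorochrome, and concentration. These cultures accumulate mast cells, whose nonspecific antibody binding looks lineage-positive against a fluorescence-minus-one control.
2. Pretreat all tubes with heparin alongside Fc block, because Fc block alone may not suppress this binding. Use the lowest effective dose.
3. Gate above the isotype tube's dim population, even without heparin, so that mast cells count as negative.
4. Confirm that fresh rat marrow positives clear the gate, because this approach rests on qualitative mouse evidence.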